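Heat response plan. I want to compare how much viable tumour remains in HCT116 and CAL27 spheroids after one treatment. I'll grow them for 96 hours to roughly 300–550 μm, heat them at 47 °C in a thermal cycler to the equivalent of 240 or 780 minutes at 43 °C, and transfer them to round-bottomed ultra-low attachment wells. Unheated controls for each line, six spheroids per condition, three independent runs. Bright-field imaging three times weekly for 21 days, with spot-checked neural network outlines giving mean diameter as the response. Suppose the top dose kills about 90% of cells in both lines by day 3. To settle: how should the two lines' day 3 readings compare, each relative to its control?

Your comparison needs diameter to track viable cells in the same way in both lines. If 90% of the cells vanished and the rest repacked, diameter would fall to about 46% of its starting value. But cells killed at 47 °C do not promptly vanish. They can remain as a coagulated mass, swell, loosen or shed, and there are no professional phagocytes to clear them. Which happens depends on adhesion and matrix, and a cohesive squamous line such as CAL27 need not behave like HCT116. A 400 μm spheroid could measure roughly 185 μm after complete shedding, or 400 μm or more with its dead cells retained, at identical survival. Unheated controls have no comparable dead mass, so normalising cannot cancel this, and a perfectly accurate outline will still include it.

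The denominators also differ, because each control keeps growing at its own rate. As a rough illustration, if both heated spheroids stay at 400 μm while one control reaches 600 μm and the other 440 μm, you get 0.67 and 0.91 for the same kill. HCT116 spheroids are likely to expand faster, which on its own would make that line look more sensitive, although loosening of its dead cells could offset or reverse that.

You should therefore not expect matching day 3 readings. Both will probably greatly understate the killing, and any gap will largely reflect dead-cell retention and control growth, so it cannot rank heat sensitivity. Its direction cannot be settled from the 90% figure. To compare viable tumour, take parallel spheroids before treatment and on day 3 for live-cell counts or an ATP assay validated for spheroids in each line, and add a dead-cell stain to interpret the images. Keep the 21-day series for regrowth delay and the fraction of spheroids that never regrow.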